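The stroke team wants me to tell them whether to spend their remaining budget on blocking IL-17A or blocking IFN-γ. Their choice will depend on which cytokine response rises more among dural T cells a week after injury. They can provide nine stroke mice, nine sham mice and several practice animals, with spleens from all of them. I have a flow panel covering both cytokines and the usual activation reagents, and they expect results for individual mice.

Their decision will rest on percentages drawn from very few cells. If I dissociate the duras and then stimulate, as habit suggests, I risk the markedly poorer viability reported for that order. Should one type of producer die more readily, I might even recommend the wrong antibody. So the membranes will be activated whole, and the enzymes will come second.

At harvest, I will ease each dura off the skullcap in ice-cold PBS. It goes directly into RPMI with serum at 10%, HEPES at 10 mM, PMA at 20 ng/mL, ionomycin at 1 µg/mL and brefeldin A at the recommended dilution. After four hours at 37°C under 5% CO₂, I will transfer it to 1 mL of digestion mix, made of RPMI, 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I, for thirty minutes at 37°C.

Brefeldin A washes out, so I will put it in that mix too. I will also centrifuge the leftover stimulation medium and return any escaped cells to their sample. Both measures seem prudent, though neither has been tested.

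Next come vortexing, firm pipetting, a 70 µm strainer and two cold PBS washes. In a V-bottom plate, I will label dead cells and surface markers, then fix, permeabilize and label both cytokines. Spleens will be stimulated as suspensions, which I must flag in any comparison between organs.

Because the evidence amounts to one laboratory's qualitative observation, the practice animals will serve to check both orders with the same reagents. I need viability, total live CD4+ cells and staining above an intact brefeldin-only dura.

Finally, I will attach the counting error √(p(1−p)/n) to each positive fraction p from n cells, and compare stroke with sham using mice as replicates. I will favor one target only if its increase stands out beyond the uncertainty.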